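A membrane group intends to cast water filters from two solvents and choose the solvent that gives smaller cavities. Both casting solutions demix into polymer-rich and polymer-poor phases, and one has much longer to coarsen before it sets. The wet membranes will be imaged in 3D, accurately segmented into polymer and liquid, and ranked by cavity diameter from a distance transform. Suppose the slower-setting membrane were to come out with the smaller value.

What should be inspected first? Search both membranes for polymer islands inside cavities, using adjacent slices to exclude struts. The transform treats islands as walls, so a tiny central one roughly halves the diameter.

If only the slower-setting membrane has islands, what explains its result? The gap could come wholly from the islands, or partly from cavities that really are smaller.

How should the solvent be chosen? Measure affected cavities manually across their full width, with island-free stacks as controls. Mark these values as approximate, and choose using the remeasured sizes.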